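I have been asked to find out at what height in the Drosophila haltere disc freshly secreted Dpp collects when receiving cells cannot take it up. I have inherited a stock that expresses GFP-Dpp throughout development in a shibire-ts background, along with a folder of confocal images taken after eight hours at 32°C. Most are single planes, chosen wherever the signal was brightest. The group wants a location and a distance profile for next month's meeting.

The word that bothers me is "freshly". These discs made GFP-Dpp for days before the block, so the brightest plane could hold relocated old protein or simply reflect a large total dose.

Hedgehog in the wing disc shows how much this can matter. Expressed constitutively, it builds up on basal membranes after a block. Induced together with the block, it forms apically biased puncta without that buildup. Dpp may behave differently, so I need to compare both histories myself.

1. I will add Gal80ts, rear at 18°C and shift to 32°C, starting expression and block together. Producing cells get wild-type Dynamin and a fluorescent marker.
2. I will run uninduced, unblocked and constitutive controls, sampling at 8 and 24 hours. Dissection must be quick, since minutes at room temperature could partly release the block.
3. I will take full-depth stacks at 0.5 µm spacing, including the lumen, and choose display planes from XZ views. I must check for peripodial expression too.
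4. I will set intensity and volume thresholds that leave uninduced discs nearly empty, starting at 0.03 µm³. If the signal is continuous, I will describe it without counting particles.
5. I will measure each particle's shortest 3D distance to the source and divide binned counts by that disc's total before averaging. Per disc, I want the median, 90th percentile and fraction within the responding zone.
6. I will score puncta against cortical phalloidin and a receptor stain in orthogonal views. A working block should leave nearly all at the surface.

If the induced discs resemble the inherited ones, I will rule out leakage at 18°C before believing the agreement. Either way, I can report only where tagged, Gal4-driven protein accumulates. Its route stays open, especially as fixation can destroy thin basal protrusions.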